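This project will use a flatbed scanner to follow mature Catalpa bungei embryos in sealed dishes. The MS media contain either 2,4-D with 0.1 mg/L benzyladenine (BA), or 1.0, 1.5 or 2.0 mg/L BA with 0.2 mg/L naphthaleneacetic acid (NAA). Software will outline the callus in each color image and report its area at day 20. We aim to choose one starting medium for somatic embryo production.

We will first classify each callus as green, yellow or brown, and rank media by the number of explants with green, compact callus divided by the number plated. Compactness will be checked under a stereomicroscope. Total area would give credit to the brown growth typical of 2,4-D with little BA, which generally dies when subcultured.

We expect green callus on somewhat more than half the explants at 1.5 or 2.0 mg/L BA. If those media are close, the one with less browning will be chosen, probably 1.5 mg/L.

Green callus will not be marked as a failure for lacking embryos at day 20, because embryogenic tissue develops later. It will be tracked in the light on DKW (2.0 mg/L BA, 1.0 mg/L zeatin, 0.1 mg/L NAA). Yellow-green pieces will then be tracked on 1.5-strength MS (1.5 mg/L BA, 0.2 mg/L zeatin, 0.1 mg/L NAA).

Since color has not been validated as a guide across genotypes, healthy yellow callus will be followed too, and embryo formation will confirm the choice.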